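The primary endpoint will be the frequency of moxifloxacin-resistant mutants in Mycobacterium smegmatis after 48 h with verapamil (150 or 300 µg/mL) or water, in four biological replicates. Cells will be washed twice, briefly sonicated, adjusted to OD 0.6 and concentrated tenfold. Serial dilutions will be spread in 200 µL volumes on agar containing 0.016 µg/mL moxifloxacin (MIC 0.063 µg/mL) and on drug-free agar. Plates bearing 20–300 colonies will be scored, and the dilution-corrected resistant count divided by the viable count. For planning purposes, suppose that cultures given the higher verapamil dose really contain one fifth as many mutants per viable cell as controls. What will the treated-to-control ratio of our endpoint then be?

Let's follow a mutant from the flask to the final number. Suppose, purely for illustration, that controls hold five mutants per hundred million viable cells and treated cultures hold one. Washing removes nearly all the verapamil and should pellet mutants and susceptible cells alike. Sonication may leave clumps or kill some cells, but both plate types receive the same suspension, so this largely cancels. Adjusting the OD and concentrating change the density without changing the proportions. Our fivefold difference therefore reaches the agar.

There the mutant forms a colony, but we must also ask where its susceptible neighbours go. The plates contain 0.016 µg/mL moxifloxacin, about a quarter of the MIC, so most of those cells should form colonies too, perhaps more slowly. For mutants to dominate the count, this concentration would have to suppress susceptible colonies by many millionfold, which is implausible so far below the MIC.

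Next we choose plates with 20–300 colonies. The concentrated samples give lawns and are discarded, leaving roughly the same high dilutions that we score on drug-free agar. Those almost never contain a mutant, so we divide ordinary cells by ordinary cells. Lingering verapamil stress might modestly alter plating efficiency, but that would not report mutant frequency.

The treated-to-control ratio will be about 1 rather than 0.2, with both apparent frequencies of order one. To recover 0.2, we should select above the MIC, piloting roughly 0.25–0.5 µg/mL, plate enough concentrated cells to collect rare mutants, and confirm resistance by restreaking.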